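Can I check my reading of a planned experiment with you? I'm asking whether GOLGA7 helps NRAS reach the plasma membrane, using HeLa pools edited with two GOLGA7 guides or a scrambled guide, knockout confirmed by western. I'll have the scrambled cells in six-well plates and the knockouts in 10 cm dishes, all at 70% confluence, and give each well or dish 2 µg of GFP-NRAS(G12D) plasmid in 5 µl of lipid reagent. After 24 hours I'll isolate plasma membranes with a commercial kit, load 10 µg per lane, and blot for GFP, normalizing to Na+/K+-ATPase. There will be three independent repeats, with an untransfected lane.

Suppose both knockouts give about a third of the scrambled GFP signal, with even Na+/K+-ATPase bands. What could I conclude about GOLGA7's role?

The membrane GFP band reflects both how much GFP-NRAS the cells make and what fraction reaches the surface, so the first comparison is the plasmid dose. A six-well well has roughly 9.5 cm² of growth area, against roughly 55–60 cm² for a 10 cm dish. At equal confluence, the knockouts have about six times as many cells sharing the same 2 µg of DNA and 5 µl of lipid. That is roughly 0.035 µg/cm² against 0.2 µg/cm², and the complexes are also diluted into about five times as much medium.

Expression need not follow dose linearly. Saturation in the wells could narrow the gap, while inefficient delivery in the dishes could widen it. Still, a sixfold lower dose could easily produce the threefold lower signal with entirely normal trafficking. To be negligible, expression would have to stay almost flat across that range, which is unlikely so far below the usual dose for a dish.

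The controls do not correct this. Loading 10 µg samples membrane from similar numbers of cells, transfected or not, and even Na+/K+-ATPase bands confirm only comparable membrane loading. Both guides and all three repeats share the same dose mismatch, so their agreement would be expected either way.

Nothing about GOLGA7's role could therefore be concluded from this result, because lower transfection alone could explain it. All groups should be grown in the same vessel format with the same dose per area, for example 10 cm dishes with roughly 12 µg DNA and 30 µl lipid each. Whole-cell lysate should be saved from every preparation so that membrane GFP can be expressed relative to total GFP-NRAS. A lower membrane-to-total ratio in both knockouts, at comparable total expression, would support a role for GOLGA7 in NRAS accumulation at the plasma membrane.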